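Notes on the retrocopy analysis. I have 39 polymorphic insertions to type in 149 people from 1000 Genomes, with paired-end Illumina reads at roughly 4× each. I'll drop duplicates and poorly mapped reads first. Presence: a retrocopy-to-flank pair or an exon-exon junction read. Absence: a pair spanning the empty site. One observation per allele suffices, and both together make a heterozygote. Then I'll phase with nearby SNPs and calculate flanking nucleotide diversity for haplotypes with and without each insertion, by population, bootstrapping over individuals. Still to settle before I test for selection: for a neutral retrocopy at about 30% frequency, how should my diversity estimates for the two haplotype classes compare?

Haplotypes carrying the insertion should be clearly less diverse than those without it, even under neutrality. As a rough guide, I expect a third to two thirds as much diversity close to the site, with wide scatter among loci.

The insertion arose once, on one chromosome, so its carriers share a relatively recent ancestor and have had less time to accumulate differences. The empty-site class is larger and retains older lineages. Recombination erodes the contrast with distance.

Is 4× too thin to sort the haplotypes? Each chromosome gets about 2× read coverage, but a pair only has to straddle a breakpoint, so the unsequenced middle of the fragment counts too. Presence can also be seen at either end or at exon junctions. With roughly two to four informative pairs for the empty site, depending on library size, I would miss that allele in about 2–14% of heterozygotes, and miss the insertion less often. Most genotypes will be right. At 30% frequency, those errors would put empty chromosomes into up to about a tenth of the insertion class, raising its diversity and narrowing the gap without erasing it.

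Lower diversity around an insertion is therefore my neutral expectation. To test for selection, I'll compare each ratio with coalescent simulations conditioned on derived allele frequency, population history and local recombination. Only ratios unusually low against that distribution, allowing for 39 loci, will count as candidates.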